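Cutting amyloid precursor protein loose from a cell removes only about a tenth of its mass. On a blot of brain extract, the released and full-length forms therefore run almost together. An antibody against a domain that they share reports both, and secretion is overestimated.

Chemists measuring arginine meet similar trouble. It passes quickly through an anion-exchange column, alongside an unidentified substance that probably comes from unwashed glass vials, and the two register as one peak. Each method sorts by a single property, so anything matching in that property swells the expected answer.

Now take a search for DNA that cuts itself.

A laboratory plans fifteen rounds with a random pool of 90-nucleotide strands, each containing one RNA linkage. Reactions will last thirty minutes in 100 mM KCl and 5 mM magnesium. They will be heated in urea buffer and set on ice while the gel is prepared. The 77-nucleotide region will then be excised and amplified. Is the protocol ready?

The excised slice is as undiscriminating as the blot. It can hold both cut strands and whole ones folded tightly enough to keep pace. As with the vials, handling creates the extra signal, but here it is also copied, so non-catalysts can take over while activity seems to rise.

The protocol needs changing, because leftover salt lets some guanine-rich strands refold within minutes of cooling, and the urea gel doesn't undo them. Add twice as much EDTA as magnesium, precipitate with ethanol, and wash with 70% ethanol. Redissolve in salt-free urea buffer with EDTA. Prepare the gel first, heat at 90 °C for five minutes, and load straight away. Accept a strengthening band as activity only after finding the 13-nucleotide piece that cutting must also release.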